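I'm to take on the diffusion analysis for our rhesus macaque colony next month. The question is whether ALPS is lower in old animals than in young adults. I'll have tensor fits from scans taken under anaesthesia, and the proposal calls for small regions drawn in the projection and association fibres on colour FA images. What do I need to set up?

First I'll make a second map, blanking voxels whose middle-to-smallest eigenvalue ratio exceeds 1.8, and draw regions on both, blind to age. In older humans, avoiding such voxels lowers ALPS with hardly any change in FA. Whether macaques behave likewise is unknown, which is my reason to look.

I'll count blanked voxels inside the standard regions for each age group. With next to none, standard placement stands. Otherwise I'll present both indices, keeping the masked one as a sensitivity analysis unless a multi-fibre fit shows left–right fibres concentrated where I blanked.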